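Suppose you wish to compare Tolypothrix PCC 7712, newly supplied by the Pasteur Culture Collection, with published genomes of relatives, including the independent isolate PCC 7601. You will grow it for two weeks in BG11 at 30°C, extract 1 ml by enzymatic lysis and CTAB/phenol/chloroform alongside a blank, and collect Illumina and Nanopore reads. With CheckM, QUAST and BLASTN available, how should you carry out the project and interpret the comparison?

Close similarity would mislead if the sequenced DNA actually came from PCC 7601. That would require wholesale replacement or dominant contamination, since trace DNA would not determine the consensus. Here PCC 7712 comes directly from the collection, PCC 7601 enters only as a published sequence, and a blank accompanies extraction, so there is no evident route for such a substitution.

Sequencing and assembly errors matter more, because between close relatives they can rival the true differences. Repeats and contig breaks can mimic gene loss or rearrangement, although they will barely affect overall identity.

The project can proceed as planned. Extract gently to preserve long DNA, assemble the Nanopore reads and polish with Illumina. Use CheckM for completeness and contamination, checking unusual contigs by coverage and BLASTN. Use QUAST for contiguity and reference alignment, remembering that reported misassemblies may be real structural differences. Run BLASTN in both directions, reporting identity together with aligned fraction, and confirm interesting differences with spanning reads.

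If PCC 7712 and PCC 7601 prove nearly identical, they should be read as very closely related isolates, with genome-wide identity above roughly 95–96% supporting one species. Their plasmids, insertion sequences, deletions and disrupted genes then become the candidates for any phenotypic differences.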